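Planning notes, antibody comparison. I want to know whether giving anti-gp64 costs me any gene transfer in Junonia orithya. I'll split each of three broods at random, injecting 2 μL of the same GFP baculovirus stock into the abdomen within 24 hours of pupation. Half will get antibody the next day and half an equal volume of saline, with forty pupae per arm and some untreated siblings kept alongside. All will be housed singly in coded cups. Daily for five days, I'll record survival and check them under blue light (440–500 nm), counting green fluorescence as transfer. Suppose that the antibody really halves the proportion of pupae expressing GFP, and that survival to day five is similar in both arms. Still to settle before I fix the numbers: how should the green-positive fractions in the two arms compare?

The antibody arm should have about half the green-positive fraction of the saline arm. Could autofluorescence hide that? Pupal tissues can glow under blue light, and false positives in both arms would pull the ratio towards one. To erase the difference, though, background would have to pass for GFP in many pupae. Baculovirus expression usually gives bright patches that develop over days, and my untreated siblings show the normal glow at each age. Both arms receive the same punctures and are scored blind, with similar survival. I therefore expect the halving to show: if 32 of 40 saline pupae turn green, roughly 16 of 40 should with antibody.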